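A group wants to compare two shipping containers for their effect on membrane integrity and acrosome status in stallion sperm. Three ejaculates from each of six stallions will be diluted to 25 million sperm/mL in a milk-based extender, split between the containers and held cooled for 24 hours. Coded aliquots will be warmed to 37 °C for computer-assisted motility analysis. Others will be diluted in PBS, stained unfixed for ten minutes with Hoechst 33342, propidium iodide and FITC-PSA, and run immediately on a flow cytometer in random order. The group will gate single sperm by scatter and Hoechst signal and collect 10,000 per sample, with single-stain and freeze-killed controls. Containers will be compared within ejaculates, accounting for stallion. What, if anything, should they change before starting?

Each ejaculate is split between the two containers, so differences among stallions and collection days largely cancel. Eighteen pairs from six stallions is a reasonable design, and accounting for stallion avoids treating them as eighteen unrelated animals. With 10,000 sperm per sample, counting error should be small beside biological variation.

The milk extender is my first concern, since its particles can overlap sperm in scatter and might be counted as intact, unstained cells. But they lack a sperm nucleus, so the Hoechst gate should exclude them. Milk glycoproteins could bind some lectin, although dilution in PBS reduces that, and both halves of each ejaculate carry the same extender.

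Next I consider using PSA on unfixed cells. After permeabilization, bright staining marks an intact acrosome. Without it, the lectin reaches the acrosomal contents only when the overlying membranes are disrupted, so positive cells are the damaged or reacted ones. That is a coherent readout, and it pairs properly with propidium iodide. Fixing the cells would compromise the membrane measurement they want.

Could the handling create damage? Sperm can deteriorate during a long wait in PBS, but ten minutes followed by immediate acquisition is short, and random order keeps any drift from consistently favouring one container. Hoechst need only separate sperm from debris, so it does not have to reach equilibrium. Single stains allow compensation, and freeze-killed sperm should locate the damaged populations.

The containers may cool at different rates, but that is part of the treatment being compared. The conclusion will apply to the surrounding temperatures under which they are held, which limits its reach without biasing it. Warming for motility uses separate aliquots, so it cannot disturb the cytometry, and the sperm concentration is suitable for a day of cooled storage.

I would start as planned, with no changes. The plausible sources of error are already covered by the pairing, gating, controls and run order, and I see no specific weakness that another stain or wash would repair. I am confident the comparison will be fair, though a very small difference between containers could remain unresolved with six stallions.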